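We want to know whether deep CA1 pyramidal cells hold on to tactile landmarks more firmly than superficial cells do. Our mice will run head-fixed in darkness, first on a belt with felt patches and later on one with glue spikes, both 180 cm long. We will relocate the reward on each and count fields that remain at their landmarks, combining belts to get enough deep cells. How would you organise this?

Compare the layers within first belts and within second belts separately. On one lab's tactile treadmill, very few CA1 fields stay put on a second belt, and about half of those retained follow the reward, even after matched training. If your layers are sampled unevenly across belts, that could masquerade as a layer difference.

The shift varies between labs, so test a few trained mice on their first belt and a new one the following day. Record 100 laps on each side of a 90 cm reward move. For each mouse and layer, report fields that stay (0–15 cm), shift partway (16–74 cm) or follow (75–90 cm), plus cells missing a field in either block.

If little changes, use your own baseline. If reward following rises clearly, start half the mice on spikes, retest controls on their first belt, and test another group after about 700 fixed-reward laps on each. Should the rise survive that training, present two deep-versus-superficial comparisons and get your extra deep cells from more mice.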